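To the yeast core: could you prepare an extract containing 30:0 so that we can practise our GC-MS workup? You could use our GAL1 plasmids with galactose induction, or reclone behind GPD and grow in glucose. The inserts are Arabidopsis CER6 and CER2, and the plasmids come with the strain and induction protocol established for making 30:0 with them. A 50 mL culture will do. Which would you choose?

You need a product beyond the host's normal range, and whether such products appear can hinge on the expression conditions. Maize synthase and accessory pairs, for instance, stop at 28:0 after 48 hours under GAL1, but reach 30:0 after 72 hours under GPD in glucose. The cause is unknown.

Recloning helps only if galactose induction conceals extension by the pair in question. Yours is an Arabidopsis pair that is already known to extend on galactose, in this very strain. We'll use your GAL1 plasmids, induce according to the protocol, and send you the extract.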